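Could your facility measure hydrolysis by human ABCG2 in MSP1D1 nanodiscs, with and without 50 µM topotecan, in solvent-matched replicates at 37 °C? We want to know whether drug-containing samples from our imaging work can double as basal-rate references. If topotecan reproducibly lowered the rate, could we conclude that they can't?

A falling rate can be ambiguous in a pump that also runs empty, because slowly handled cargo and a true blocker both produce one. Your discs invite that ambiguity by having a high basal rate. Topotecan stimulates ABCG2 in liposomes yet can slow it in nanodiscs, probably by delaying closure, although estrone-3-sulfate still accelerates it there.

That would matter if you were classifying the drug. You are asking only whether its presence changes the rate in these same discs, and a decrease answers that whatever its cause. We'll run the two conditions as requested. If the rate falls, your conclusion stands, and you should keep separate drug-free aliquots as references.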